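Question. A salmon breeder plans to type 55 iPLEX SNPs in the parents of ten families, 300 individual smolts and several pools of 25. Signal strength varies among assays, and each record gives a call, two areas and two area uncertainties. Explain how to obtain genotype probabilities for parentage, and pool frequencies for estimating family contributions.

Model answer. Both outputs depend on the relative size of two measurements, one of which should often be zero. A small false reading in that position draws the result toward the centre, by an amount that varies with the strength of the true one. Identical samples consequently spread out.

Here, the unused allele of a homozygote often gains some area, probably from baseline noise. On the scale below, a false area of 2 moves the result by 0.04 beside a peak of 30, but by 0.13 beside one of 10. Weak homozygotes become ambiguous, and pools look too intermediate.

An empirical remedy is to subtract each area's uncertainty first, obtaining x for A and y for B. Treat x + y below about 3 as missing, zero other negatives, and compute p = atan2(y, x)/(π/2) in radians. Confirm graphically that homozygotes tighten while heterozygotes barely move, as better assignment is itself unproven.

For individuals, evaluate each genotype class's normal density at p and normalise the three values. For pools, interpolate through (mean AA, 0), (mean AB, 0.5) and (mean BB, 1), clamping outside, because homozygotes can lie far from the ends even when heterozygotes are perfectly centred.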